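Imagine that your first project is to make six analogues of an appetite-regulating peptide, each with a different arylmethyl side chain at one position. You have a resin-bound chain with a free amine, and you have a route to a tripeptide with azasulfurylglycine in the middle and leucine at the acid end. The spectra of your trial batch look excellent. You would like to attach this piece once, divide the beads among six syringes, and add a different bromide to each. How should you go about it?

The natural move is to activate the acid and add it straight to the beads. Unfortunately, the fragment can fall apart, and most of your chains may receive only its N-terminal residue. Your Kaiser test will still be negative, because the amine has been consumed. Leaving out base won't rescue you, since carbodiimide alone can cyclize such a fragment to a sulfahydantoin.

We suspect deprotonation of the sulfonyl-bound hydrazide nitrogen. That is unproven, and experience is limited to one peptide family, but here is the rule to remember: cover that nitrogen before you activate.

So make the tert-butyl ester with Alloc on the N-terminus. Add 1.2 equivalents of Fmoc-OSu and 1.4 of sodium carbonate in aqueous dioxane. Allow an hour at 0 °C and 18 hours at room temperature, then run a column. That Fmoc group is what keeps your fragment whole.

Now cleave the ester in 1:1 TFA/dichloromethane for 90 minutes. Couple for 18 hours in DMF with 1.25 equivalents each of acid, diisopropylcarbodiimide and HOBt. Cap with acetic anhydride while Fmoc is still on. Only then remove it, with two 30-minute treatments of 20% piperidine in DMF.

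Cleave a sample for LC-MS. With leucine, the shortened product would keep its Alloc and lie 94 plus 113, or 207 Da, below your unsubstituted target.

If the chain is intact, divide the beads. Give each portion 3 equivalents each of its bromide and 40% aqueous tetraethylammonium hydroxide in DMF for 18 hours. Expect half to three quarters to be monoalkylated, and compare the unalkylated and dialkylated peaks before trying again.

Finally, remove Alloc with 0.2 equivalents of Pd(PPh3)4 and 7 of dimethylbarbituric acid in 3:2 dichloromethane/DMF, twice for two hours. Wash with 0.5% sodium diethyldithiocarbamate so that elongation goes well.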